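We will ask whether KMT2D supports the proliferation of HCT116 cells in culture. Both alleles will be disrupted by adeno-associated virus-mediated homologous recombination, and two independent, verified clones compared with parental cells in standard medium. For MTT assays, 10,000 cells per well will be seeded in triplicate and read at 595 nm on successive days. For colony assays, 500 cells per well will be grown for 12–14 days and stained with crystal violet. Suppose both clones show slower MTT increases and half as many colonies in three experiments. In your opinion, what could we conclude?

If the conclusion proved wrong despite verified genotypes, the likeliest hidden step would be single-cell cloning. The knockouts pass through selection and a bottleneck that the parental population does not, and mismatch-repair-deficient HCT116 cells vary between clones. However, both independent clones would need an unrelated defect large enough to slow growth and halve colony formation. That is possible but less likely than an effect of their shared disruption, particularly as homologous targeting involves no nuclease that could cut the same off-target site in both.

A second possibility is that KMT2D loss lowers MTT reduction per cell without changing cell number. A constant metabolic difference would not alter the fold increase over time, however, and would not explain fewer colonies stained with crystal violet. Agreement between the assays makes this explanation unlikely.

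The reasonable conclusion is that KMT2D supports proliferation and clonogenic growth of HCT116 cells in standard culture, although the cells can grow without it. These assays do not distinguish slower division from increased death or poorer attachment, and the dependence need not extend to other lines. Restoring KMT2D would strengthen the attribution, but the stated conclusion is well supported.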